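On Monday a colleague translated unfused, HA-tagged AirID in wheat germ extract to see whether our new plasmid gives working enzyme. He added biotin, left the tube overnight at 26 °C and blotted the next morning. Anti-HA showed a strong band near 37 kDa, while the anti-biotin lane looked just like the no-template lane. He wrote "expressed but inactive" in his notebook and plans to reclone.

Test the enzyme on another protein before recloning. Incubate it with biotin, ATP and an AviTag substrate of clearly different size, alongside a no-enzyme control, and look for biotin at the substrate's position. An enzyme-dependent band there establishes catalysis. His blot cannot support "inactive", because working unfused AirID, unlike BioID or TurboID, does not detectably label itself, although its bait fusions can become labelled. He should suspect the enzyme, biotin or ATP only if the added substrate also stays blank.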